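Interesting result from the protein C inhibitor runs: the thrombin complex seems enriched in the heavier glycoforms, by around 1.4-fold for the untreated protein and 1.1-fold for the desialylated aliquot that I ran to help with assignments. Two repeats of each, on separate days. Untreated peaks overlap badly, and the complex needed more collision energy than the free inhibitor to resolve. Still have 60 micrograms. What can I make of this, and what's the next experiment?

Treat this as a lead rather than a demonstrated preference. My best bet is that measurement bias explains part of the 1.4-fold, because overlapping peaks and unequal collision energies can both skew apparent glycoform abundances. The alternative is a real effect that desialylation removed, so the 1.1-fold can't stand in for the untreated value. Even a sugar that stays attached, such as core fucose, can lose its effect, possibly because it works by positioning the sialylated arms. With two repeats, 1.1-fold may be no enrichment at all.

First check that your assignments account for thrombin's own glycoforms, which broaden the complex distribution. Confirm complete desialylation too, since one leftover sialic acid (291 Da) resembles two fucoses (292 Da). Then separate the two explanations by changing when you desialylate:

1. React about 15 micrograms of untreated inhibitor, as three independent reactions at 2 to 5 micromolar, with enough thrombin to consume about 30%. Complete conversion would hide any rate preference. Keep heparin conditions as before, and stop with excess PPACK.

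2. Desialylate most of each stopped reaction, saving a little untreated. Selection then happens with native glycans, but you measure it on resolved peaks.

3. Use another 15 micrograms for three reactions desialylated beforehand, and 10 for controls without thrombin. Match the incubations, include mock enzyme treatments, and keep 20 in reserve.

4. Acquire complex and free inhibitor at the same two or three collision energies, with identical processing. Also compare the remaining intact inhibitor with the control, since favored glycoforms should be depleted. Count cleaved inhibitor separately.

If enrichment appears only when you desialylate after the reaction, sialylation probably influences complex formation. If both orders give about 1.1 and the untreated value moves with energy, bias is the likely explanation. If both give 1.1 but the untreated value holds, the question remains open, because desialylation merges glycoforms that differ only in sialic acid.

In that case, separate the covalent complex from free inhibitor by SDS-PAGE and compare inhibitor glycopeptides by LC-MS. This avoids native peak overlap and keeps thrombin's glycan out of the comparison.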